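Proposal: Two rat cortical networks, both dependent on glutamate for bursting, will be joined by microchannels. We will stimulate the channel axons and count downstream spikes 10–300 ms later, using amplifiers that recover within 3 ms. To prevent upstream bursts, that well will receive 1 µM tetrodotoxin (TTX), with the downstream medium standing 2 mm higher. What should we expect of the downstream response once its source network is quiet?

Review: Stimulus artefact is the customary objection, but your amplifiers recover well before counting begins.

My concern is that the treatment meant for one part of the preparation could equally disable the adjoining part, which you are testing. Only a flow of liquid separates them. In any such arrangement, a little stray inhibitor can weaken the signal, and the loss looks like a consequence of the intended treatment.

Here, TTX blocks the sodium channels that your stimulated axons need. In mouse hippocampal cultures, this dose upstream removes roughly nine tenths of evoked downstream responses despite a counterflow, probably because flow calculations fail in channels packed with axons. Spontaneous downstream firing stays normal and gives no warning. That evidence covers one device design, so for your cortical cultures it is a suspicion. Still, I would anticipate a diminished response, which you might wrongly take to mean that upstream bursts had supplied most of it.

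Please silence the upstream synapses instead, with 50 µM each of CPP and CNQX. These block NMDA and AMPA/kainate receptors and spare conduction even if they enter the channels. Retain the height difference, discard the first 20 minutes after handling, and include a sham medium exchange. Then compare both chambers with their untreated baselines. Upstream network responses should vanish while downstream responses persist. If the latter fade, check for antagonist leakage.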